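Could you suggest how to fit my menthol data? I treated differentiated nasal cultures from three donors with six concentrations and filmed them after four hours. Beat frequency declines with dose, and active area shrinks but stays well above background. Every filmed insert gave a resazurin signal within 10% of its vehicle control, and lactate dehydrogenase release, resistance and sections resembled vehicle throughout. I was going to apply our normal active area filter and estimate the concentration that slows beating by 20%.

Your normal filter is suitable here. It becomes unreliable when a dose series reaches concentrations that kill the epithelium. Frequency and active area are calculated from the same flickering pixels, so both can look convincing over dead tissue. You have independent evidence that all the filmed inserts survived, since metabolism, enzyme leakage, barrier and structure match the controls. You can therefore read the decline as slower beating in living cultures.

Apply the area filter and play back some clips to confirm that the software is following cilia. Average the fields within each insert, then express frequency as a percentage of the same donor's vehicle value. Fit that against log concentration, allowing for differences between donors, and read off where the curve crosses 80% of control. Give a confidence interval, and report the estimate only if it lies within the concentrations you tested.

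Present active area alongside frequency, including its lower values, because they are part of the ciliary response. All six concentrations belong in the analysis.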